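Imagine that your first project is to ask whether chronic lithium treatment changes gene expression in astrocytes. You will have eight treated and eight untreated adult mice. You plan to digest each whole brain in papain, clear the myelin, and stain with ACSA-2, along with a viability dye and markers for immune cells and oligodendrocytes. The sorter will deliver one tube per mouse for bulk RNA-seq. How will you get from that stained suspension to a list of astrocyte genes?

The choice that matters most is where you put the lower edge of the ACSA-2 gate. You will want to take everything positive, because more events look like more astrocytes. But when the intermediate events go in with the bright ones, neuronal and endothelial markers both rise.

Some of you will object that adult neurons mostly die during dissociation. They do, but a sequencer never asks whether its RNA came from a healthy cell. And look at your panel: nothing in it is aimed at neurons or vessels.

So let us go through the sort. First, select live singlets negative for CD45, CD11b and O1. You still need these gates, since myeloid Fc receptors can bind the antibody and mature oligodendrocytes stain weakly.

Second, draw one gate around the high events and another around the intermediate ones. Display each on forward versus side scatter, and confirm that they differ. That won't tell you what the intermediate events are, which remains unknown.

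Third, run a pilot. The evidence is limited, so I can't tell you how much purity you gain or how many astrocytes you lose. Compare high-only, high-plus-intermediate and unsorted samples by qPCR for markers of all three cell types, and write down the yields. If neither sort depletes the contaminants well, go back over your preparation and gates.

Fourth, collect only high cells, by the same rule in all sixteen mice.

Fifth, inspect log2 transcripts per million. Aldh1l1, Slc1a2 and Aqp4 should be strong. Neuronal Tubb3, Dcx and Reln, and endothelial Pecam1 and Tie1, should be very low but detectable, even without a CD31 exclusion. Because Dcx and Reln cover only some neurons, look at Snap25 and Syt1 too, though we have no established levels for them.

Sort the bright cells, verify that both signals are low, and then ask what lithium did.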